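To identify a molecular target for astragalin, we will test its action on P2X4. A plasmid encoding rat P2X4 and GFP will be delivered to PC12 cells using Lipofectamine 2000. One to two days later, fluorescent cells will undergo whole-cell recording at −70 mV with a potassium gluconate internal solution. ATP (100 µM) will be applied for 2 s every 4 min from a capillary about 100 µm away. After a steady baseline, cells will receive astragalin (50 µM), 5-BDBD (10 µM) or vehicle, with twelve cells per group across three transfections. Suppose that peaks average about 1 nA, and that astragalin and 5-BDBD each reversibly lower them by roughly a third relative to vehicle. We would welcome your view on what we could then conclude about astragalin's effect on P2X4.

Assigning a current to a transfected receptor relies on the host having almost no response of its own. That is approximately true of the cells normally used for P2X work, such as HEK293 or 1321N1. PC12 cells lack this property: they express native ATP-gated channels, prominently P2X2, which was originally cloned from them. ATP at 100 µM activates these strongly, producing inward current at −70 mV just as P2X4 does. GFP identifies transfected cells but says nothing about which channel carries their current.

The background matters if it can account for the astragalin-sensitive component, here roughly 330 pA. Native PC12 ATP currents vary with subline and culture conditions, but roughly hundreds of picoamperes to a nanoampere or more is realistic. If half of the 1 nA peak were native, a two-thirds block of that half would give the entire result with no action on P2X4. Vehicle controls and washout would look the same in either case.

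The 5-BDBD result suggests that P2X4 carries some of the response, but equal reductions do not establish a shared target. The two thirds that remain could be incompletely blocked P2X4, native P2X2 or both, so the compounds could be inhibiting different channels.

The supportable conclusion is that astragalin reversibly reduces ATP-evoked current in P2X4-transfected PC12 cells, while its effect on P2X4 remains unresolved. The cleanest remedy is to repeat the experiment in HEK293 or 1321N1 cells, confirming negligible ATP current with GFP alone and testing P2X2 separately. Recording from GFP-only PC12 cells would also reveal the size and astragalin sensitivity of the native current. Inhibition of P2X4 in an otherwise unresponsive host would justify calling astragalin a P2X4 inhibitor.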